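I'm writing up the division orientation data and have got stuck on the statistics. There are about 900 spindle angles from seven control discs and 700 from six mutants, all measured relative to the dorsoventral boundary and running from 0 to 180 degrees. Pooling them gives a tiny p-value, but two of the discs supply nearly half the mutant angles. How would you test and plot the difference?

Use the disc as the unit of analysis, so n is seven versus six. Spindles within a disc aren't independent, so pooling overstates the evidence and lets those two mutant discs dominate.

The angles are axial, meaning 0 and 180 degrees are the same, so avoid ordinary means. For each disc, calculate the mean of cos(2θ). This runs from +1 for divisions parallel to the boundary to −1 for perpendicular ones, with 0 for no preference between them. Compare genotypes with an exact two-sided permutation test on the 13 values, using all 1,716 label assignments and weighting discs equally. Report the difference with a Welch 95% confidence interval. If some discs came from the same larva, average them first.

That score can't distinguish random orientation from a diagonal preference. If this matters, double the angles and calculate each disc's mean resultant length, which measures alignment along any axis, and its mean direction, halved to recover the axis. Resultant length is biased upwards in small samples, so subsample to equal counts before comparing it.

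Plot one dot per disc with the group means, alongside semicircular rose plots in 15 degree bins, averaging each disc's proportions. Give both disc and spindle counts in the legend, and check that the effect stays similar when you omit each of the two large mutant discs.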